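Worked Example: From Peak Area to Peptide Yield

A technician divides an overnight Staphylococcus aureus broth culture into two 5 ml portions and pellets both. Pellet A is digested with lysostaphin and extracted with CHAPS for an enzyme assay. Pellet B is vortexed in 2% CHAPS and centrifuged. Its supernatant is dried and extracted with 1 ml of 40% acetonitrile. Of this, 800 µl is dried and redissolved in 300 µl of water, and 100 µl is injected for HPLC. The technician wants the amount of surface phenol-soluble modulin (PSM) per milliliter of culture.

First establish which extract reached the column. PSM recovery can fall when cells are lysed before extraction and the debris is removed, possibly because the peptides adsorb to released proteins or lipids. Here, only pellet A was digested. The chromatogram comes from pellet B, whose cells were washed intact, so the ordinary external calibration applies.

1. Identify the peaks by comparing their retention times with those of N-formylated standards run under the same conditions. Confirm that PSMα1 and δ-toxin are resolved, since they can elute together.

2. Integrate each peak at 215 nm, using the same baseline rules for samples and standards. If a peak exceeds the calibrated range, dilute the sample and inject it again.

3. Fit a line of peak area against injected mass for each standard. Convert the sample area with the formula mass = (area − intercept) / slope, and multiply by any additional dilution factor.

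4. Find the fraction carried forward. The technician kept 800 µl of a 1 ml extract, so this fraction is 0.8.

5. Find the fraction injected. The column received 100 µl of the final 300 µl, or one third.

6. Calculate the culture equivalent injected, which is 5 ml × 0.8 × 1/3, or 1.33 ml. Use only the volume that supplied pellet B, because pellet A contributed nothing to this sample.

7. Divide each peptide's mass by 1.33 ml. A mass in micrograms then becomes micrograms per milliliter of original culture.

8. Repeat the calculation for independent cultures, and give the mean and spread for each peptide.

The values are reported as extractable surface PSM, which is the quantity the technician wanted. They require no correction for lysis, and there is no reason to repeat the extraction.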